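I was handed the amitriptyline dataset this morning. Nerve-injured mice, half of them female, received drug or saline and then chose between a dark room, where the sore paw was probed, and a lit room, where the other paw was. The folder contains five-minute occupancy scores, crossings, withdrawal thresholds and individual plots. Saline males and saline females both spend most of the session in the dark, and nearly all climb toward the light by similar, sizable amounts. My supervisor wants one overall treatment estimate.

What could make a single estimate misleading? I would worry if the controls of one sex had never picked up avoidance, as may happen in females on a protocol that suits males. Session totals could conceal that, and I would be averaging an interpretable comparison with one that says nothing about the drug.

These plots already answer the question. Saline animals of both sexes prefer the dark and progressively leave it, to a similar extent, so amitriptyline had avoidance to act on in each. I have no reason to mark either sex inconclusive or request a new protocol, and I will go ahead with the combined analysis.

I will fit our usual repeated-measures model with treatment, sex, bin and their interactions. For the headline number, I will take each mouse's last-bin percentage in light minus its first, then estimate drug minus saline across both sexes with a confidence interval. A negative difference will mean less avoidance. Crossings and thresholds will go alongside it, so my supervisor can weigh sedation and sensory relief as explanations.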